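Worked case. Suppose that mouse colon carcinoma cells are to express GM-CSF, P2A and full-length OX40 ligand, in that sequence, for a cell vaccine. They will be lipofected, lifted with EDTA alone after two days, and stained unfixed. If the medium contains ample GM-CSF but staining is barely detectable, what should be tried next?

Trypsin damage to the epitope can be dismissed, because harvesting uses no enzyme.

More telling is the coupling of a secretory protein to a type II membrane protein within one translation. Machinery engaged by the first may mishandle the second, whose N-terminus must remain in the cytosol, though this mechanism is conjectural. GM-CSF and OX40 ligand occupy those positions here. IL-12 placed before the related ligand 4-1BBL nearly eliminates its display without much change in secretion. That single pair justifies suspecting the order before declaring these cells unable to display the ligand.

Make ligand-first the working choice, despite the extracellular 2A remnant. Place OX40 ligand after the Kozak sequence, with its anchor but no stop codon or added signal peptide, followed by P2A and GM-CSF with its own signal peptide. Test both orders against separate plasmids at equal total DNA mass. Use flow cytometry and ELISA at 48 hours, and keep only a design that delivers both proteins.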